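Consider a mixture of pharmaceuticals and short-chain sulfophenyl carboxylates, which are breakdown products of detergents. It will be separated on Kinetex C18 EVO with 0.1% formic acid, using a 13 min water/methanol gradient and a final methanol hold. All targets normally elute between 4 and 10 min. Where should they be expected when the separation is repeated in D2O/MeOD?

Reusing times across solvents can fail where composition is constant, probably because no gradient is there to mask solvent differences. In D2O/MeOD, surfactants with a polar head and long apolar tail can advance by up to about 10 min, appearing as sharper peaks near the gradient's end. Their windows must open before the gradient finishes.

That behaviour, however, belongs to compounds that normally elute during the hold. Every target here has left the column at least three minutes before the hold begins, whatever its connection with detergents.

Expect the peaks within a few tenths of a minute of their usual positions. Schedule MS/MS at the normal times with the customary starting window of ±0.4 min, enter the precursor masses calculated for exchange, and pair the peaks as usual.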